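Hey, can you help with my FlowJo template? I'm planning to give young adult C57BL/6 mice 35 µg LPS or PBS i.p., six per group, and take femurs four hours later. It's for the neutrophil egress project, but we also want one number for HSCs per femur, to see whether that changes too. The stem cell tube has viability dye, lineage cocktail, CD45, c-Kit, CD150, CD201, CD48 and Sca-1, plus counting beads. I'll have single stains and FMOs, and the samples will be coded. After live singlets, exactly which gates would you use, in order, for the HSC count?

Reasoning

The count is only comparable if the gates recognize the same cells in both groups, and LPS changes surface markers as well as moving neutrophils. Sca-1 is the familiar concern, because inflammation induces it on progenitors and inflates the Sca-1 positive, c-Kit positive population. However, most of those progenitors express CD48, so requiring CD150 positive, CD48 negative cells should remove much of the contamination. Surface c-Kit can also dip, which a gate extending below the brightest cells should accommodate.

The tempting solution is to replace Sca-1 with CD201, often treated as a stable stem cell label. But CD201 is the endothelial protein C receptor, which can be cleaved from the surface by ADAM17, the same protease that releases TNF and sheds neutrophil CD62L after LPS. Four hours is ample for shedding, while being too short for quiescent HSCs to divide. There is therefore a substantial risk that HSCs remain in the femur but drop out of a CD201 positive gate, mimicking depletion or egress. The size of that effect is uncertain, but FMOs, beads and coding would not protect against it.

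After live singlets, the recommended order is CD45 positive, lineage negative, c-Kit positive and Sca-1 positive with a generous c-Kit boundary, and finally CD150 positive and CD48 negative. Leave CD201 out of the counting hierarchy. HSCs per femur then equal final gate events divided by bead events, multiplied by beads added, and divided by the fraction of one femur stained, with beads gated separately from all events.

As one check, repeat the count without the Sca-1 requirement. An increase that disappears in that version probably reflects Sca-1 induction rather than additional phenotypic HSCs.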